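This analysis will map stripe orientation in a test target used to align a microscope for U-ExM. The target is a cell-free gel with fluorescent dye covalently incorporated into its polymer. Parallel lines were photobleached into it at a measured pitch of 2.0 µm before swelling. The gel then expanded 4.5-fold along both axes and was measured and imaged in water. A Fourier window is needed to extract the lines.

Centre the window on 2.0 × 4.5 = 9.0 µm, allowing for uncertainty in both measurements. A broad preliminary search is needed when a biological structure may expand differently from its gel. For example, Trypanosoma brucei corset microtubules lie about 300 nm apart, apparently sixfold, when gel, cell length and round axonemes indicate about 4.7-fold. These lines, however, are marked in the polymer itself, so their spacing follows the gel. We will filter around 0.11 cycles/µm and calculate orientations directly.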